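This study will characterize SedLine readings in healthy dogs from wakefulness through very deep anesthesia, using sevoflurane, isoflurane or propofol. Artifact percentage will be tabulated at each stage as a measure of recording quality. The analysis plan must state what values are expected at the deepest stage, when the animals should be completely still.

The deepest stage is likely to involve heavy EEG suppression, which SedLine can score as artifact despite low muscle activity. At peak suppression, we expect average artifact well above the awake level with sevoflurane, but below it with isoflurane and propofol. That contrast is unexplained and need not come from the drugs themselves.

A high value therefore will not establish movement, and a low one will not exclude heavy suppression. Because filtering on the percentage could remove the deepest data, we will determine both depth and retention by examining the raw EEG, suppression ratio and muscle activity together.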